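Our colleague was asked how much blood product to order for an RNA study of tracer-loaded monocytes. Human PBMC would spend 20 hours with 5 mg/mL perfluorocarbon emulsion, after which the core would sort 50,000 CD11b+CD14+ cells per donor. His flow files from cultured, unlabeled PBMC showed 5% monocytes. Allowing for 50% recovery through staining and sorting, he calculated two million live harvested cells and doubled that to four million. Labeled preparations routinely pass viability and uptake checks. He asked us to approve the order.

The order is probably too small, because it carries the unlabeled monocyte frequency over to labeled cells. After overnight perfluorocarbon loading, expect only about 5–12% of that frequency, even when low-attachment flasks are scraped. His four million cells might deliver 5,000–12,000 sorted monocytes. Viability and uptake describe only the cells recovered, so they offer no reassurance here.

He should budget 50,000 / (0.05 baseline × 0.05 labeling factor × 0.50 recovery), which is 40 million live harvested PBMC per donor, and then allow for culture losses. Since the labeling factor is only loosely established, he should first compare labeled and unlabeled cultures from several donors and set it slightly under the worst ratio.

That pilot also determines what the RNA will mean. He should count absolute monocyte yields, examine cells released by an extra cold EDTA rinse, and add CD33 with HLA-DR. Monocytes may be staying on the plastic or losing surface CD14. Either could make his sorted cells a selected subset, so expression differences might be wrongly attributed to gene regulation by the tracer. A larger order would not remove that bias.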